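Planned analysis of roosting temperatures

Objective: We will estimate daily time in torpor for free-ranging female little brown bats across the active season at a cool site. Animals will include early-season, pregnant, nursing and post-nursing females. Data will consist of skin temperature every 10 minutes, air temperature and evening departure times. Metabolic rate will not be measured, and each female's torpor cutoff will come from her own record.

Rationale: In this setting, some females remain cold for days or until departure, which lowers their cutoffs and makes cold periods score as normal. This affects some early-season and post-nursing bats, and pregnant ones can also be cold for most of a day. Every bat will therefore be inspected.

Inspection: After dropping days missing over 60 minutes, we will plot each trace with air temperature, departures and three anchors: the mode, pre-departure reading and pooled 80th percentile. The percentile is included as a workable option that also sinks in persistently cold bats.

Selection: If all lie on the warm plateau, above about 32°C, we will use the mode. If only some do, we will use a warm one and report durations under each. If none does, we will verify attachment, discard faulty readings and first attempt to anchor on warm spells. Bats without any will be flagged as unreliable.

Reporting: Torpor will be at least two consecutive readings below the anchor minus 3°C. We will present daily minimum skin temperatures and run all comparisons with and without flagged bats.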